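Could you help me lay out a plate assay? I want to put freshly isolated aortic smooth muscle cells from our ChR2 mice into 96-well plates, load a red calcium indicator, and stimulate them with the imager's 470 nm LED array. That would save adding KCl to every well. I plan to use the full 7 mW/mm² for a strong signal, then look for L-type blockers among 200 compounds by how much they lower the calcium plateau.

Choose the LED setting by how completely nifedipine suppresses the signal. In ChR2-expressing aortic rings, several mW/mm² produces nearly full contraction with L-type channels blocked, probably because ChR2 admits calcium itself. If your wells behave similarly, full power would make real blockers look like misses. The known limit of about 0.1 mW/mm² comes from ring tension in one ChR2(H134R) line, so your imager needs its own calibration.

1. Measure 470 nm irradiance at the cell layer, in both central and edge wells.
2. Check that 1 µM nifedipine removes nearly all of the KCl response in these cells.
3. Illuminate matched nifedipine and vehicle wells for seven minutes at intensities from about 0.02 to 7 mW/mm². Put most of the points below 0.2, including 0.05, which works in rings.
4. Calculate 1 − R(nifedipine)/R(vehicle) for each setting. Here R is the plateau calcium signal above baseline, standing in for tension.
5. Treat the brightest setting with essentially complete suppression as your upper limit. A cutoff of 95% is a sensible start.
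6. Before choosing anything above 0.1 mW/mm², verify that intracellular pH holds steady too. Several minutes of that much light alkalinizes isolated aortic cells by as much as about 0.25 unit.

Wells of ChR2-negative cells cannot replace these steps, because they show neither the blocker-resistant response nor the pH rise.

Expect to give up some signal. Rings yield no more than about 60% of maximal force in the usable range, although your fluorescence may scale differently. Check that the compounds withstand the blue exposure, and follow up hits with calcium current recordings, since action on other channels can also weaken the response.

Run the calibration plate first, then screen the library within the limit it gives, with 1 µM nifedipine wells on every plate.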